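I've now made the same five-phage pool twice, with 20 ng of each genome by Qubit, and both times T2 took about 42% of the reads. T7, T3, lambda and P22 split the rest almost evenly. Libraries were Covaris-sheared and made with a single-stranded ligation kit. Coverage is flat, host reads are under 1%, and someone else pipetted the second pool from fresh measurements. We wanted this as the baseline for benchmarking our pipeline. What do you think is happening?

You're probably adding about 58 ng of T2. Its glucosylated hydroxymethylcytosine can suppress dye fluorescence, so Qubit would under-read it whoever pipetted. Equal masses should give 20% each, and 42% against 14.5% implies a 2.9-fold excess. Library bias is less likely, given shearing and flat coverage.

1. Measure all five stocks by A260. I'd expect only T2 to read around three times its Qubit value.
2. If so, repool by absorbance, or use about 7 ng of T2 by Qubit. For a benchmark, ddPCR on each stock gives a firmer baseline, with expected read shares proportional to copies times genome length.
3. If the measurements agree, compare the pool and finished library by ddPCR to measure preparation bias, and benchmark against the library's composition.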